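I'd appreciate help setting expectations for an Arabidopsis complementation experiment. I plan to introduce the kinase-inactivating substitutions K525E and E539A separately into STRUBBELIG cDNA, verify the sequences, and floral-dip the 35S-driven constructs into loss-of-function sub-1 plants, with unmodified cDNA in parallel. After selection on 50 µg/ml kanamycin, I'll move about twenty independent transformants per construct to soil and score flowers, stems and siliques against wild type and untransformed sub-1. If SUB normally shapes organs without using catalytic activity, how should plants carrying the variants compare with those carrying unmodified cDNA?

Let's put protein amount beside activity and ask whether 35S could disguise a defective kinase. Suppose, roughly, that it gives us ten times the normal protein in the relevant cells. A variant would need about a tenth of normal activity to compensate fully. Reversing the charge of the conserved ATP-positioning lysine would typically leave around a hundredth or less, and E539A provides a second test. More decisively, if SUB does not use catalysis, there is no catalytic shortfall to make up. Extra protein could hide a mild folding or binding defect, which limits claims about native expression but does not change our prediction.

Next we ask whether enough plants will express the transgene usefully. Kanamycin selects for the marker, while SUB expression varies with insertion site and silencing. If, for illustration, half the transformants rescue, we expect about ten of twenty, give or take two or three. Eight versus twelve would mean little, but ten versus none would be clear. The unmodified cDNA gives us the benchmark for this variation and for any overexpression effects.

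We should therefore expect both K525E and E539A to rescue about as well as unmodified cDNA, with largely normal flowers, straight stems and untwisted siliques in a similar proportion of plants. Each construct may also give partially rescued or unrescued plants, while untransformed sub-1 stays mutant. That would support catalytic activity being dispensable, although the kinase domain itself could still be needed as a scaffold.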